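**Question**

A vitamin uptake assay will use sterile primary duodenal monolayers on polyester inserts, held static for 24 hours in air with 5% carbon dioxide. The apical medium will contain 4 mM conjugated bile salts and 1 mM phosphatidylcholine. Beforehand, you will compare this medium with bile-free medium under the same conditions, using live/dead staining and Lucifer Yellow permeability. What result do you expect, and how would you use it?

**Model answer**

One ingredient is being tested for tolerance in an artificial culture. Such tests can exaggerate harm when they stand in for a more protective setting. Cultured heartworm larvae, for example, are paralysed by drug doses that animal-reared larvae withstand, probably because culture leaves them frail.

With bile, the trouble arises under apical hypoxia. There, 4 mM alone can kill monolayers that survive it alongside commensals, so the dose must be chosen with bacteria present.

These cultures, however, remain in air for both test and assay, and in air this mixture is tolerated by itself. I expect viability and permeability close to those of bile-free wells. Run the bile-only comparison as planned, and on that result use 4 mM for the uptake assay.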